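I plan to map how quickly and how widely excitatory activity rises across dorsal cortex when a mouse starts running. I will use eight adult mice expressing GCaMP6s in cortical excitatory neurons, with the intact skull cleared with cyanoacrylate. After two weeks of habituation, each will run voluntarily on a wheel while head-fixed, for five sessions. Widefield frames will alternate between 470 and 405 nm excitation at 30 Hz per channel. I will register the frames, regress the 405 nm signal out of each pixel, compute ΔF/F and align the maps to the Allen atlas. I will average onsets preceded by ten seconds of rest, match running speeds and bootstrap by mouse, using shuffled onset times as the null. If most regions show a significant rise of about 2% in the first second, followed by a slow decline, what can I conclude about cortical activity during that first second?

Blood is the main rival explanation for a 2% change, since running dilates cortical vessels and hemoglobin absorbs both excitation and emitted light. Dilation would darken the image, but I have to ask whether blood could also brighten it. Any prompt constriction or drainage of overlying vessels would do so, and leaving the skull intact keeps more of those vessels in view. Neither the sign nor the speed of the rise therefore identifies its source. The violet channel may not settle this either. Hemoglobin absorbs the two wavelengths differently and they penetrate to different depths, so one regression coefficient could leave a residual as large as my signal, in every mouse.

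I need to see what this whole procedure reports when the fluorophore cannot sense calcium. I will prepare a GFP group with a similar expression pattern and the same cleared skull, then apply the same correction and speed matching. If their corrected traces are flat, I can attribute the early rise to calcium. If they rise too, only a clear excess over them counts. Running probably does activate cortex, but until then I can report only a widespread fluorescence increase whose neural contribution is undetermined.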